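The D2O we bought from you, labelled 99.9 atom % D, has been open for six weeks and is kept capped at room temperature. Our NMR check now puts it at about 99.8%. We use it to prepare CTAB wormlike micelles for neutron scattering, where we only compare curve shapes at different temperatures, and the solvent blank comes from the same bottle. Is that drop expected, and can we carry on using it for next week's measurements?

Yes, that drop is expected, and you can carry on using the bottle next week. D2O takes up atmospheric moisture whenever it is opened, and losing about 0.1 atom % over six weeks of use is ordinary.

Going from 99.9 to 99.8% lowers the solvent scattering length density by about 0.1%, which changes the CTAB intensity by only about 0.2%. That will not noticeably affect the curve shapes, and your blank from the same bottle accounts for the tiny increase in incoherent background.

Prepare the samples and blank in the same session so that they match, using dry glassware and pipettes. Keep the bottle tightly capped at room temperature, with Parafilm around the cap, and stopper the cells well for the heated runs. A fresh bottle would only be worthwhile for work that needs the lowest possible residual H signal.

One practical point is that CTAB can crystallise near or below 25 °C, and at slightly higher temperatures in D2O, depending on added salt. If the samples cool in transit, warm them to about 35 to 40 °C until completely clear and let them equilibrate before measuring.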